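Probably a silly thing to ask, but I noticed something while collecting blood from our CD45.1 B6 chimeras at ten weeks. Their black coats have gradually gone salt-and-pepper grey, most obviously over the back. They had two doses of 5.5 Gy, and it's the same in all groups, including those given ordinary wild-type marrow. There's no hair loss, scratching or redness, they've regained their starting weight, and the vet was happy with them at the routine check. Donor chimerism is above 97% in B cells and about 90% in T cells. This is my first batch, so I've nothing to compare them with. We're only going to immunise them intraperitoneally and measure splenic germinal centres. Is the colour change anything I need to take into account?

No, it won't affect your experiment. Greying is a normal result of irradiating black mice, and it's very common after a total of 11 Gy. Radiation depletes the melanocyte stem cells in the hair follicles, so replacement hairs grow in without pigment. That is why it appears gradually and often unevenly as the coat turns over. It's permanent and may become more obvious, but it needs no treatment.

Everything else you describe is reassuring. The change is the same in all groups, the skin is healthy and they've regained their weight. Your chimerism is also typical for ten weeks, with T cells lagging behind B cells because some host T cells survive irradiation and thymic replacement takes longer.

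You can go ahead and immunise now. Just include CD45.1 and CD45.2 in your germinal centre panel so that you can gate on donor cells. This matters most if you're studying a gene in T cells, since the remaining host cells can contribute to the follicular helper response. Compare against your wild-type marrow chimeras, as responses can differ from those of unirradiated mice, and note the greying on the cage cards so that nobody mistakes it for illness.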